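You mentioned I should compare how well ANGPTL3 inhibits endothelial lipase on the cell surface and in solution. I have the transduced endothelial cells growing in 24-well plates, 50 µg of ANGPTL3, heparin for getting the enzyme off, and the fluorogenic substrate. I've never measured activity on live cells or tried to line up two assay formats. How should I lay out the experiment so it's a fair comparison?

The main trap is heparin. At 1 U/ml it can block ANGPTL3 inhibition and speed soluble EL's decay at 37°C, and it can't be added to the surface arm without stripping it. I'd use sister wells, releasing EL from some with minimal heparin and leaving it bound in the rest, then compare ANGPTL3 dose responses. Normalize each to its own vehicle control, matched for heparin and incubation time, so decay isn't counted as inhibition.

First run a pilot. Wash confluent cells into serum-free, phenol red-free buffer, such as HBSS with HEPES and 0.1% fatty acid-free BSA. Try 0.1 U/ml heparin for 10 to 15 minutes, longer if the yield is low, then chill and dilute to 0.008 U/ml or less in the assay. That dilution may require harvesting a larger dish in a small volume. Check that both formats give linear rates within about twofold of each other, and that the monolayer tolerates the substrate.

For the experiment, mock-treat the surface wells during the release. Spin and dilute the released enzyme and move it to empty wells, using 250 µl in both arms. Add vehicle or ANGPTL3 at 0.1, 0.3, 1, 3 and 10 µg/ml for 30 minutes at 37°C, then add substrate and read at room temperature every minute or two for 30 minutes. Duplicates use about 14 µg, so you can just afford three independent runs. If your reader handles cells poorly, transfer timed samples from both arms to a black plate and read immediately.

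Subtract backgrounds from control-transduced or parental cells and their heparin eluate, since cells have their own phospholipases. Include vehicle wells assayed before and after preincubation, because soluble EL may decay faster by itself. Also assay buffer from a spare surface well to see how much enzyme comes off unaided.

Compare IC50 and maximum inhibition across days. Trace heparin shouldn't alter inhibition, but its effect on stability is uncertain. Before attributing a difference to location, compare your diluted enzyme with EL shed into heparin-free medium, with and without one partly inhibitory ANGPTL3 dose. If inhibition or decay shifts, use the heparin-free EL as your soluble arm, concentrating it if needed.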